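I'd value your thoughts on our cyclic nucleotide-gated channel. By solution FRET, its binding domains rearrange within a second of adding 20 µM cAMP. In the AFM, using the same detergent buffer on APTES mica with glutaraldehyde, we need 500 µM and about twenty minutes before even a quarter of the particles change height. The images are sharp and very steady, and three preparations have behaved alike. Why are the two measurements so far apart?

Most likely the glutaraldehyde is partly fixing your channel. It reacts with lysines, so it can pin the binding domains to the surface or crosslink them internally. That would explain the steady images, weak response and reproducibility, so I would trust the FRET kinetics.

I would work through it in this order:

1. Omit the glutaraldehyde. Adsorb to bare mica with 10 to 20 mM MgCl2, since a positive coating like APTES can restrain proteins even without crosslinking. Lower the magnesium to the weakest attachment that permits imaging. A quick response to 20 µM cAMP would implicate the attachment.
2. Add cAMP before deposition on your present surface, and compare with an apo sample. Different heights mean that the surface traps whichever state lands. Similar heights suggest that orientation or flattening hides the change, or that the movement seen by FRET barely alters height.
3. Check the tip and delivery. Exchange several chamber volumes with cAMP buffer, then image a fresh area at minimal force. More responders there would implicate scanning.

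If bare mica gives poor orientation, tether the channel through a His tag, if it has one, or reconstitute it into lipid at a lipid to protein ratio of about 0.5 to 1 by weight and spread the membranes on mica. Reconstitution is the best longer-term route, because upward-facing domains move freely.

Expect working channels to wander and look fuzzier. To recover detail, locate them in each frame, then align and average about ten at each time after cAMP arrives. Check single particles too, since averages mix responders with nonresponders, and confirm that the change reverses on washout.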